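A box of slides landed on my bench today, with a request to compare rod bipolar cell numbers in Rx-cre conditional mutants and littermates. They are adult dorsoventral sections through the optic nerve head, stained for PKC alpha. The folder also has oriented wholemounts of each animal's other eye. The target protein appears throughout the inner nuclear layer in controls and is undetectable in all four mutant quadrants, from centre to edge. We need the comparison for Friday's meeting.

My one question about the section plane is whether it passes through properly deleted tissue. With Rx-cre, recombination is sometimes complete on the nasal side and patchy in the rest of the retina. In that situation, dorsoventral counts include cells that kept the gene, and the phenotype looks weaker than it is.

The wholemounts already answer that for these animals. A protein normally present across the whole layer is missing from dorsal and ventral retina just as thoroughly as from nasal retina. Deletion is uniform, so the slides I have will serve.

I will code them to hide genotype and choose fields at the same distances above and below the nerve head in every eye. In each field I will count PKC alpha-positive cell bodies with bipolar position and shape, then divide by the length of retina sampled. Each mouse will contribute one average to the comparison. If there is a deficit, I will confirm it with another rod bipolar marker. I can start counting this afternoon.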